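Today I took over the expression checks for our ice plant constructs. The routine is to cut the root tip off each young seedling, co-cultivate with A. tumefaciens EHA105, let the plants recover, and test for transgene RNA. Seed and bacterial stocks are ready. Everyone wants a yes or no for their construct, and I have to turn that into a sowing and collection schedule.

What would make a "no" believable? Above all, I must have sampled an organ that expresses. With this strain, that means cotyledons. Roots seem the natural choice after cutting them, but they give no detectable GUS staining. The cut improves the odds of transformation without predicting its location.

I will infect at three days old, since waiting until seven loses most of the expression and leaves the remainder in hypocotyls. The bacteria will be induced in acidic AB-MES with 200 µM acetosyringone. After two days together and one of recovery, I will snip off the cotyledons, blot them and freeze them straight away. Dividing the tissue mass I want by the weight of one pair gives the seedlings per pool, subject to the column's limit.

Because the supporting evidence is slim, each round will include whole seedlings stained for intron-containing GUS, which only the plant can splice. Each PCR gets no-RT, plasmid and plant reference controls. If the reference alone amplifies, I will inspect the stained plants before telling anyone their construct failed.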